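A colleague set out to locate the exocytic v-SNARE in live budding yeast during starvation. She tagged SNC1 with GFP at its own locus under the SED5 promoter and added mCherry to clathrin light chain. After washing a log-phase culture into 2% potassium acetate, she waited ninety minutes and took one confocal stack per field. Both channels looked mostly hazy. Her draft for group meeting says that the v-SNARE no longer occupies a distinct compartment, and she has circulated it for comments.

Repeat the experiment with GFP on Snc2, using a single N-terminal copy at the SNC2 locus under the SED5 promoter. The two paralogs are not interchangeable reporters at this expression level. In acetate, hardly any cells retain Snc1 foci, while Snc2 remains bright on a few enlarged trans-Golgi network (TGN) compartments. Keep the existing strain for comparison, but do not spend time on tandem GFP, which does not help.

Replace the red marker as well. Golgi PI4P falls during starvation and clathrin is released, so its haze cannot show that the TGN has gone. Use a protein embedded in the membrane, preferably Drs2 with three mCherry copies at its C-terminus. That leaves green for Snc2, which is dim as an mCherry fusion. Tlg2 tagged at its N-terminus would also serve and marks the early TGN. Another peripheral protein, such as Sec7, would need its own validation.

Before starving the new strain, check that growing cells show four to six TGN puncta, with Snc2 mainly inside the cell and at large-bud necks. Then image soon after the wash and again later, within about three hours. Expect one to three enlarged Drs2 foci, with roughly a tenth of cells lacking any.

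Report the fraction of cells with foci in each channel before calculating a correlation. Test the overlap of Snc2 with Drs2 directly, since the expectation rests on each overlapping with Tlg2. Replace the single snapshots with whole-cell stacks about ten seconds apart, because TGN residents come and go at different times.

Finally, the draft should claim only that this Snc1 reporter is diffuse. The cause is unknown, and the protein may still be active, since either paralog alone supports formation of CUPS, the compartment for unconventional secretion. The expected contrast is established in only one background, with approximately native expression, so show both strains together.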